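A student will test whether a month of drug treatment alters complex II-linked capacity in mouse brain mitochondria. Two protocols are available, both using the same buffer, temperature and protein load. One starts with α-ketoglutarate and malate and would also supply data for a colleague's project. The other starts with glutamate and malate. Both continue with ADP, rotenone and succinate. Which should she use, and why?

Model answer. The protocols end alike, but each ending inherits whatever was made earlier in the vessel. Uncleared products often occupy a catalyst and make it appear weaker than it is. Nickel-based glucose electrodes offer a comparison: their signal falls from scan to scan, possibly because oxidized sugar remains bound, unless a step is included to shed it.

For complex II, the occupying product is probably oxaloacetate. Aspartate aminotransferase reversibly converts glutamate and oxaloacetate into α-ketoglutarate and aspartate, and rotenone does not block this enzyme. The first protocol therefore favours the inhibitor, while the second consumes it. In brain mitochondria, the first yields succinate rates lower by two-fifths or more and can mask a group difference of roughly one-fifth. She might wrongly declare the drug inactive.

She should use the glutamate protocol, since the starting substrates continue to influence respiration after rotenone. Suitable concentrations are 10 mM glutamate and 2 mM malate, followed by 2 mM ADP and 10 mM pyruvate. After about 1.5 µM rotenone and 10 mM succinate, she should compare absolute plateau rates. Her colleague's α-ketoglutarate measurements belong in separate runs.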